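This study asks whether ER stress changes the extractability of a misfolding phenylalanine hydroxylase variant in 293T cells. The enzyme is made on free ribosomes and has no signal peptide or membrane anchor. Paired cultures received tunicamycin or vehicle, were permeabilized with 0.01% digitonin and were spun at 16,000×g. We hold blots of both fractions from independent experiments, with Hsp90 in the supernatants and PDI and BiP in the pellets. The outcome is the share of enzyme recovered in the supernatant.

These fractions arise because a low dose of digitonin opens the cholesterol-rich plasma membrane while largely sparing the ER. Cytosolic contents diffuse out, and centrifugation collects the cell remnants, bulk organelles and large aggregates.

Small transport vesicles also remain in such a supernatant. That matters when the protein of interest enters the ER, since enclosed cargo can then be mistaken for cytosolic protein even with clean PDI and BiP controls. Those experiments need clearance at 100,000×g and a test of accessibility. This enzyme, however, has no signal peptide or anchor and is made in the cytosol. It is not loaded into ER-to-Golgi carriers, so the existing single-spin fractions answer our question.

The analysis will proceed as follows.

1. We will confirm that all bands lie within the linear range of detection and subtract local background in the same way for each lane.
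2. We will check that Hsp90 was released to a similar extent in both conditions, because incomplete permeabilization would leave extractable enzyme in the pellet. PDI and BiP will serve as checks that extraction was gentle.
3. We will divide each band intensity by the proportion of its fraction loaded, putting supernatant and pellet on the same cell-equivalent basis.
4. For each culture, we will calculate the extractable share as supernatant / (supernatant + pellet).
5. We will subtract the vehicle value from the tunicamycin value within each experiment and report the mean difference with its 95% confidence interval. Independent experiments will be the replicates.
6. We will report total enzyme as well, so that a change in abundance can be distinguished from a change in distribution.

A lower share will be read as reduced extractability under these conditions. It will not by itself identify what holds the enzyme in the pellet. No further centrifugation or protease treatment is planned.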